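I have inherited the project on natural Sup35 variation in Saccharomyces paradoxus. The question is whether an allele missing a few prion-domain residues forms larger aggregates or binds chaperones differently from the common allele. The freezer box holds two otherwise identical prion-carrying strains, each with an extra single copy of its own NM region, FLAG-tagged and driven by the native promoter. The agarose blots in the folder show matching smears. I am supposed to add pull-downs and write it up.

Each smear comes from a balance between polymer growth and chaperone-driven fragmentation in living cells. In these cells the polymers contain both whole Sup35 and NM-FLAG, so I am looking at the behavior of a mixture. Such a fragment can cancel an allele's size effect, however modest its expression and however well its sequence matches. That is known for just one deletion in one S. cerevisiae background with strong [PSI+], so I cannot assume either answer here.

My first and most important job is to get both alleles into strains without NM-FLAG, carrying the same prion variant. I will confirm equal Sup35 levels and compare them by semi-denaturing agarose electrophoresis, using an antibody that recognizes both proteins. Whatever I say about the allele will come from that pair.

Second, the pull-downs need a handle. I will insert FLAG between M and C in a full-length copy of each allele.

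Third, tagged and untagged pairs go on one gel. The handle passes only if it retains the direction and roughly the extent of any difference. If I cannot make new strains, I can only report no detectable difference with the fragment present.

Fourth, I need the soluble fraction, s. This is the signal entering an SDS-polyacrylamide gel after heating in SDS at 53°C, divided by the signal after 100°C. I should check that this species' aggregates survive the lower temperature. Binding with the validated tag is then co-captured chaperone / [captured Sup35 × (1 − s)].

Fifth, a slight or missing shift calls for independent evidence from untagged cells. I will try 3 mM guanidine hydrochloride for about 12 hours, making sure they are not cured, then wash and follow seed counts. If conversion is unaltered, slower recovery alongside bigger aggregates and more soluble protein indicates poorer fragmentation. Steady-state counts could miss it, and weakened Hsp104 could make it clearer.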